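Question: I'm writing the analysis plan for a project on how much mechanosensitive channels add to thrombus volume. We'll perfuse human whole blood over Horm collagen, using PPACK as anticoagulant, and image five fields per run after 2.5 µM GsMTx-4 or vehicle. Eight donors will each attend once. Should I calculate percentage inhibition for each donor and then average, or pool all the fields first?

Best answer: Look first at what goes into that percentage. You are naming the gap between treated and untreated samples after the treatment's intended target. If the treatment also weakens another contributor, the gap includes that loss, and no way of averaging takes it out. People studying honey meet this when they add catalase to remove peroxide: it also blunts a second antibacterial ingredient, methylglyoxal, so peroxide can look more important than it is.

Your other contributor is the ATP receptor P2X1, which enzymes in whole blood keep responsive and which supports thrombus growth. Its calcium signal falls by about 40% at your GsMTx-4 dose. You could end up with a precise overestimate of the mechanosensitive part, and no second visit in which to fix it.

So work per donor, averaging fields within each run, but collect four solvent-matched arms at that visit: vehicle (C), GsMTx-4 (G), 1 µM NF449 to block P2X1 fully (N), and both (NG). Make 100 × (1 − NG/N) your main measure. Also give 100 × (N − NG)/C, the same loss as a share of untreated volume. State each denominator, and summarise across the eight donors.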